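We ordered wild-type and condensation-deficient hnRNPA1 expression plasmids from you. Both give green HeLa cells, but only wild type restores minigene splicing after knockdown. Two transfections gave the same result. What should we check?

This is the expected result if your splicing event depends on the mutated region, so the plasmids may well be fine. Green cells only confirm GFP expression, though, so check the following before attributing the difference to condensation.

1. Compare protein levels by blotting for the tag and hnRNPA1, which shows fusion size and knockdown too. Mutations can weaken antibody binding, so trust the tag for the comparison. If the mutant is low, titrate each plasmid over about a fourfold range, keeping total DNA constant.
2. Image with a nuclear stain. The M9 import signal lies within the low-complexity domain, so mutations there can leave the protein cytoplasmic. If so, add an SV40 NLS to both constructs.
3. Confirm that both inserts escape your knockdown. If mutant expression falls only with the targeting siRNA, add silent mutations or use an siRNA against a UTR absent from the plasmids.
4. Verify both preps by whole-plasmid sequencing, and send us the reads and lot numbers if either differs from its map.

If these pass, run a third transfection with a GFP-only control and quantify exon inclusion at matched expression. You can then report a real splicing defect. Linking it to condensation needs an independent mutant or rescue with an unrelated condensing domain, since this region also binds proteins and RNA.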